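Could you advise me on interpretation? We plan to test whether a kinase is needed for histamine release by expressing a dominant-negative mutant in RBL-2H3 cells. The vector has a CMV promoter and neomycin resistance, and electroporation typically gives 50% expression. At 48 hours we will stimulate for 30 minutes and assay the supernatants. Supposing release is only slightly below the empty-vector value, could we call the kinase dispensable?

You would be excluding a role on the strength of a block applied to only part of the population. Wherever some members escape, they can keep the function going and make the target look unimportant. Immunologists meet this when removing most of a mouse's neutrophils barely slows the breakdown of an implant, although disabling oxidant production in these and related cells nearly stops it. Possibly the few remaining neutrophils are enough.

In your wells, half the cells will release histamine as usual. Even a perfect inhibitor would leave about half the signal, and a partial one could disappear into the scatter. A small drop would therefore leave the kinase's role unresolved.

You can sharpen the test without waiting for a stable line. In these cells, a single day of G418 can bring the expressing share close to 90%. Electroporate at least double your usual number, rest them for 24 hours, then apply 0.6 mg/ml for 24 hours to mutant and empty vector alike. Wash and compare equal numbers of living cells. Before trusting a negative result, confirm enrichment with an EGFP resistance plasmid and check that the assay detects a known enhancer, such as Munc13-4.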